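A chemist glancing at a porphyrin-bearing molecular shuttle's spectrum might decide that its ring had failed to move. In plain shuttles, arrival sends a methyl signal upfield, and here it goes downfield. Yet the ring has arrived. Its movement probably undoes a fold that held the porphyrin against that methyl group.

The site is the same, but its surroundings differ. A value learned in one set of surroundings includes their influence, and wrongly predicts it elsewhere.

**A worked example**

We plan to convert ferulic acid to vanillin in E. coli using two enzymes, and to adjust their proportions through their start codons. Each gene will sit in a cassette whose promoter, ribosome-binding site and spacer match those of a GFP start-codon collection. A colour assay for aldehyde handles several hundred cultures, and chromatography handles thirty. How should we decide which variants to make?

The start codon is another small site with a reputation acquired in particular company. GFP is the plain shuttle, and each enzyme's coding sequence is a new attachment, probably influencing initiation through mRNA folding or additional starts, although the chemistry is unrelated. A pair chosen to favour the second enzyme could favour the first, and productive pairs might never be built.

The chemist can at least learn a new direction for the shift. Start codons offer no such rule: between genes they can rise or fall severalfold and exchange ranks, canonical ones included. Randomize both starts as NNN, combine the genes by Golden Gate assembly, and check the pool for even bases. There is no need to see all 4,096 pairs. Prescreen several hundred by colour, compare the best with the parent for product, intermediates and biomass, and confirm the winners after sequencing and rebuilding.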